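# Supplying malonyl-CoA to acyltransferase-swapped polyketide synthases

## Why propionate alone misleads

In propionate-fed E. coli K207-3, a shortened pikromycin synthase with a swapped-in malonyl acyltransferase (AT) can make mostly the methylmalonyl-derived (methyl) product, by roughly 20- to 30-fold. Depending on the swap position, it may instead make no detectable product. Malonyl-CoA supply limits the desired desmethyl product, so judging the AT from these cultures can make you discard a usable domain.

Adding malonate along with genes for its import and activation reverses the ratio, shifting it over a hundredfold. Desired titre can rise more than tenfold, but expect only about 1 mg/L.

Excess methylmalonyl-CoA from propionate may outcompete malonyl-CoA, but this has not been shown. The module might instead favour methylmalonyl units, with extra malonyl-CoA overriding that bias. Supplementing helps either way, but a good ratio does not prove strict specificity.

## Adding MatBC and malonate

1. Integrate Rhizobium trifolii matC (importer) and matB (malonyl-CoA ligase) under lacUV5, downstream of ompW in K207-3.
2. Dilute an overnight culture 1:100 into EZ-rich medium and grow at 37 °C to an OD600 of about 0.6.
3. Cool to 18 °C. Add 0.1 mM IPTG, 20 mM propionate and 20 mM disodium malonate at neutral pH, then shake for six days.
4. Measure both products by LC-MS, reporting their titres and molar ratio with the host and feed.

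Leave native malonyl-CoA synthesis intact. Blocking it by deleting bioH and withholding biotin is unnecessary, and propionyl-CoA carboxylase needs biotin to supply the other modules.

## Checking your construct's response

Compare triplicate propionate-fed MatBC cultures with and without malonate. If desired titre and ratio rise, keep supplementing. If only methyl product falls, examine growth and methylmalonyl-CoA supply. If nothing moves, measure malonyl-CoA (LC-MS or the RppA reporter): investigate the enzyme if it rose, and otherwise adjust MatBC expression or malonate dose. If you cannot compare, supplement.

## When to judge the domain

The shift is established for one AT at two positions in this synthase, under these culture conditions. It is not established for other ATs or synthases, lower propionate doses or other methylmalonyl-CoA sources.

Propionate alone is the right test when you only need to know what a strain makes on that feed. To decide whether a malonyl AT is usable, treat a poor ratio or missing product on propionate alone as undetermined, and retest with MatBC and malonate before rejecting the domain.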